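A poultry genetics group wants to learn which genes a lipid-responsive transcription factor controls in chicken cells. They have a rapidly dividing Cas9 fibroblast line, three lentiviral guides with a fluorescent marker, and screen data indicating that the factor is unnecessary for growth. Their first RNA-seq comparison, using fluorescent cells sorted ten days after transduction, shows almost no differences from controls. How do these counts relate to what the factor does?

Let a target's expression be 1 in functional cells and r in null cells. Sorting retains unedited cells and in-frame edits, so only a fraction f is null. Averaging gives:

Pool fold change ≈ (1 − f) + fr = 1 + f(r − 1).

The signal is therefore f(r − 1), and both terms depend on time. It grows as guides are expressed and existing protein decays. It shrinks if functional cells take over, lowering f, or if knockouts compensate, pulling r towards 1. With r = 0.25, moving f from 0.4 to 0.1 turns a 30% decrease into 7.5%.

Thus a broad response on days 3–5 can disappear around day 7, even for a gene scored as non-essential. The day 10 counts leave the question open.

Resample on day 4 (day 2 for essential genes), with same-day controls. The algebra does not fix those dates, and experience varies between labs, so check them in these fibroblasts on days 2, 3, 4, 5 and 7, measuring frameshifts alongside. Keep the earliest day when the guides give a reproducible, shared signature.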